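A mouse lacking alpha-synuclein may drag its feet after a spinal injury while an ordinary mouse, with fewer surviving nerve fibres, takes steps. Its circuits are probably short of the dopamine that drives them, so a walking test makes better preservation look like worse damage.

Errors can run upward too. Cells engineered to glow after repairing a deliberate DNA cut can glow uncut when given a drug, possibly because it damages the reporter. Blocked repair then looks healthy. Both experiments disturb the messenger along with the thing it reports.

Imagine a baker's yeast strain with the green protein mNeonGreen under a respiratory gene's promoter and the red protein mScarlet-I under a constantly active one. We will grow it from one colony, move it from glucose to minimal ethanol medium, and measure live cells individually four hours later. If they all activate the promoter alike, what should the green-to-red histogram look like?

Light stands between us and the promoter, as walking and glowing stand between those researchers and their answers, and a change of food could affect the light directly. As it happens, this shift turns some yeast cells markedly acidic. The green protein dims, probably quenched by the acid, while the red stays bright, even though their usually quoted acid sensitivities are similar. Expect a second, lower peak, easily mistaken for cells that decline to respire.

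The ratio can thus split with no difference in promoter activity. Make mScarlet-I the reporter, confirm that it responds to a known stimulus, and divide its signal by forward scatter, the cytometer's rough measure of size. Count only single, unbudded cells, and check that an always-red strain, shifted and analysed identically, gives one peak.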